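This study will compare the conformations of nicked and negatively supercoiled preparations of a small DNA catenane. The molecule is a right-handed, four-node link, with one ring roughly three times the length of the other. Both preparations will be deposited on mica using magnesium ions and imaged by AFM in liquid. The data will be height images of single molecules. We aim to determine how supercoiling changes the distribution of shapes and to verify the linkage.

Each image arises when a three-dimensional molecule settles onto a plane. A closed ring keeps ΔLk = ΔTw + Wr constant, but on Mg²⁺ mica much of its negative writhe becomes undertwisting. We therefore will not treat compactness as a measure of supercoiling.

**Controls.** We will count self-crossings in nicked and supercoiled unlinked plasmids in the same buffer and compare them with the numbers expected in solution. We anticipate losing most plectonemic crossings. Although Ni²⁺ would preserve more, we chose Mg²⁺ for easier tracing.

**Primary prediction.** Provided few plectonemes remain, clustering should be more frequent among nicked catenanes. Right-handed linking drives the larger ring toward positive writhe, and a nick lets it fold into a loop encircled by its partner. Negative supercoiling works against that loop, so open shapes will not be reported as relaxed.

**Shape scoring.** Scorers blind to treatment will count crossing regions and the branches leaving each, then label molecules open, taut, bow-tie, clustered or unclassified. Class fractions will include untraceable molecules, since excluding them would deplete the clustered class.

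**Topology.** We will trace molecules with separated crossings, imaged at 0.5–1 nm per pixel, whose contour lengths fall within about 7% of the expected values. At each crossing, the duplex whose height profile has the greater full width at half maximum will be called uppermost. Calls with reliability, 1 − (smaller width / larger width), below about 0.26 will be flagged, and this threshold will be recalibrated against hand labels. Even if four calls in five are correct, fewer than half of four-crossing molecules will be wholly correct. We will therefore invert each molecule's least reliable call and report any change in topology.

**Limits.** The prediction rests on a single catenane geometry and an unconfirmed mechanism, so we will test for a difference in either direction. Conclusions will not extend to left-handed links, much larger rings or more strongly binding surfaces.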